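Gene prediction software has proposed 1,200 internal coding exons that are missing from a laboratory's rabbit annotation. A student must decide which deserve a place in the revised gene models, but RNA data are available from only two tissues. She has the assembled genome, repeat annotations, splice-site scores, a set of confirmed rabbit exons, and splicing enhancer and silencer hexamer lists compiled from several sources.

**1. What should each candidate's motif content be compared with, and why?**

It should be compared with that of the introns immediately around it. True exons tend to be enriched in enhancers and depleted of silencers, with flanks that lean the opposite way. Most pseudo-exons show no such change at their borders. Exonic density alone gives too much credit where a whole region looks favorable, and too little where a modest exon sits in unfavorable sequence. Expect a clear benefit for silencers and a smaller one for enhancers.

**2. How does she turn that comparison into a number?**

She follows these steps for each list, on the sense strand.

- Drop the exon's first and last 3 nucleotides.
- Collect 100 intronic nucleotides per side, beyond the 20 preceding and the 6 following the exon, where splice signals skew composition.
- Flag exons below 46 nucleotides and introns below 126 as out of range.
- Search each segment on its own, marking covered positions only once.
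- Divide marked positions by length to obtain De for the exon and Di for the pooled flanks.
- Compute (De − Di) / max(De, Di), using zero when both are zero.

For instance, enhancer coverages of 0.30 inside and 0.21 outside give +0.30. Positive enhancer and negative silencer values support an exon.

**3. What must she check before changing gene models?**

Support for the method comes mainly from ancient human coding exons, so she should score confirmed rabbit exons and repeat-free intronic pseudo-exons with good splice sites. The latter should center near zero. She can cross-validate cutoffs from starting values of +0.14 for enhancers and −0.22 for silencers. Logistic regression on both scores and splice-site strength is worth trying, but needs testing against exon-only scoring on held-out examples. Repeats can mimic exon-like contrast, so candidates within them need pseudo-exon controls from the same family. A weak score cannot exclude a young or seldom included exon.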